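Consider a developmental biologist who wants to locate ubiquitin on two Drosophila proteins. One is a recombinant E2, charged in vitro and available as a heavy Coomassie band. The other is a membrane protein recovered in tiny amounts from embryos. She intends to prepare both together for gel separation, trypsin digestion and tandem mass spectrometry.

Abundance should govern the handling. Plentiful E2 conjugates retain enough cysteine-linked or serine-linked diglycine for identification after brief boiling and in-gel digestion. Nevertheless, heat and prolonged mild alkalinity cause ester loss, which a scarce protein can ill afford.

Keep thiols, which cleave thioesters, out of both samples, and dissolve the embryo protein in SDS without heating. Use the charged E2 and its active-site serine mutant to test the workflow, confirming +114.0429 Da on each active-site residue. If these succeed and the embryo site stays missing, keep lability among the explanations and test whether a short digest at pH 5 reveals it.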